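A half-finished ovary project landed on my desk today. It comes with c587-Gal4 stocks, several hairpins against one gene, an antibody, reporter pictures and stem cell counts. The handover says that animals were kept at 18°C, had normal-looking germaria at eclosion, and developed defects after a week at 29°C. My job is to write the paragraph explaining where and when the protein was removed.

These reporter pictures arise when Gal4 makes enough GFP to see on dissection day. Protein loss depends on hairpin made over the cell's history, possibly at much lower Gal4 activity. Since c587 also runs in larval somatic precursors, I have two reasons to doubt that the patterns match. My working expectation is depletion in escort cells, early follicle cells and the unlabeled cap cells, cool rearing notwithstanding.

For "where," I need antibody staining on the inherited schedule with independent hairpins. I'll locate cap and escort cells using PZ1444 and anatomy, subtract background, and take knockdown over control within each type. Germ cells can anchor the staining if they express the target. The cap cell precedent is only qualitative, and a weak hairpin might spare them.

For "when," I need a stain before the shift, because normal anatomy doesn't establish normal protein. Gal80ts could limit developmental knockdown, though weak adult activity would remain possible after warming.

Until then, my paragraph keeps cap cells among the possible sources of the defects and leaves the onset open.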